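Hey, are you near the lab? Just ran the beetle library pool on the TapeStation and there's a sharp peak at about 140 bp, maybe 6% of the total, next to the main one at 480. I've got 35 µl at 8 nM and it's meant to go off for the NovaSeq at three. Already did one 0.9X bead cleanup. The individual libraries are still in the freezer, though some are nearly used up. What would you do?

I'd do one more bead cleanup on the pool, at 0.8X. That peak is almost certainly adapter dimer, which clusters preferentially on a NovaSeq. If the 6% is by mass, it's about 18% of the molecules, and you want roughly 0.5% or less. I can't come by, but this should take about an hour including QC.

First check the facility's minimum volume and concentration. You have 280 fmol including dimer, so expect roughly 6 to 8 nM in 25 µl afterwards.

- Bring the pool to 50 µl with 10 mM Tris and add 40 µl of well-mixed, room-temperature beads.
- Bind for five minutes, clear on the magnet, and save the supernatant in case recovery is poor.
- Wash twice with 200 µl of fresh 80% ethanol. Spin briefly, remove the last drops and dry for about two minutes, without letting the pellet crack.
- Elute in 27 µl of Tris for five minutes and recover 25 µl.
- Run the Qubit and a High Sensitivity tape. At 480 bp, 1 ng/µl is about 3.2 nM.

If the peak is gone or barely visible, send it. If it's still above about 1% and you have material to spare, repeat at 0.8X. Going down to 0.7X removes dimer harder, but costs more of your shorter library fragments.

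Leave the individual libraries frozen unless recovery falls short. In that case, make a top-up pool and clean it the same way, remembering that leaving out the scarce libraries will reduce their share of the reads.

Message the facility now so they know it may be tight. If you have less than an hour, ask whether they can do the cleanup and qPCR on arrival, or take it tomorrow. A day's delay is usually cheaper than losing a fifth or more of your reads.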